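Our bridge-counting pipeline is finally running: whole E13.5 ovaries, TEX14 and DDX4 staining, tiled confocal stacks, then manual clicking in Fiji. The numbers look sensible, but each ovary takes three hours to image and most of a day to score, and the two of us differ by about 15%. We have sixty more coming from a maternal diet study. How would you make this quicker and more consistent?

I'd sample each ovary instead of counting all of it, then automate detection. Variation between litters will probably outweigh sampling error.

1. Agree on scoring rules first. Review your disagreements on five shared stacks, and write down what counts, such as a TEX14 focus between two DDX4-positive cells in consecutive planes, including partial rings. Aim for agreement within 5 to 10%.
2. Take a quick overview, then image eight to twelve small stacks on a grid with a random start, covering the ovary's length and depth, since development varies from anterior to posterior. Subsample your fully scored ovaries to find how few fields suffice.
3. Report bridges per germ cell, using counting frames with exclusion edges. If you need totals, multiply density by ovary volume.
4. Detect candidates with TrackMate's LoG detector in Fiji, or Imaris Spots if available, within a slightly dilated DDX4 mask. Try Cellpose for cell counts. Validate on manual counts from both diets, then freeze the settings. If detection is unreliable, click the sampled fields manually.
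5. Blind the filenames, balance diets across staining batches and scorers, and double-score 10% to catch drift.

The dam is your experimental unit, so two or three ovaries from different fetuses per litter are usually enough, which may shorten the queue. Record developmental stage too, because TEX14 is still accumulating on bridges around E13.5, so a diet-induced delay could mimic a connectivity change. Before staining all sixty, add RacGAP (RACGAP1), which labels bridges earlier, to a few from each diet. If TEX14 misses many, count RacGAP rings joining two germ cells and score TEX14 separately as maturity. Otherwise, report your counts as TEX14-positive bridges.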